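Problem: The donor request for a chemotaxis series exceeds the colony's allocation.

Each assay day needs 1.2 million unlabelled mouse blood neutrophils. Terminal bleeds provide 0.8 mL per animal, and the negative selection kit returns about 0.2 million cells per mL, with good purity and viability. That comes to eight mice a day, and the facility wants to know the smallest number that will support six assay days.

Improve recovery before fixing the number. Mouse neutrophils often carry bound platelets and are probably discarded with them during selection. Slow spins remove only free platelets. With ethics approval, deplete the donors' platelets using anti-GPIbα antibody, about 2 µg/g intravenously, several hours to a day before bleeding. Yield may double or triple, with no reported effect on downstream assays. Evidence is thin, so check recovery, activation and chemotaxis against isotype-treated donors. Then divide 1.2 million by the new yield per mouse, round up, and multiply by six.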